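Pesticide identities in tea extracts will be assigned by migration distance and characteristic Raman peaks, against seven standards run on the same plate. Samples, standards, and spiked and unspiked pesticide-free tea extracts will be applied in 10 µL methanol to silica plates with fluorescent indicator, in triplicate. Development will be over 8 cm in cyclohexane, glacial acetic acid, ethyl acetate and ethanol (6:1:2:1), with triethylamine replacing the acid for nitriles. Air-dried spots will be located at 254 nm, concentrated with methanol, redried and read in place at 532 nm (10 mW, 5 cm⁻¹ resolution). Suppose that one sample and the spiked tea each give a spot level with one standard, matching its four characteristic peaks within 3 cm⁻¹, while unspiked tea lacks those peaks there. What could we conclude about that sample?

The assignment rests on two different properties, migration and vibrational spectrum, so an alternative explanation must reproduce both.

One possibility is interference from the plate. Adsorption on silica can shift bands by several wavenumbers, residual acetic acid or triethylamine can alter protonation, and the indicator can add background. However, the standard, spiked tea and sample share the same layer, solvent and drying steps, so any shifts should apply to all three. Peaks from the plate or solvent would also appear at that position in the unspiked lane, where they are absent. Background strong enough to obscure the bands would have prevented the match, yet all four were seen.

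A second possibility is a different compound migrating to the same place. An 8 cm run has limited separating power, so position alone would be weak evidence. The unspiked tea argues against an ordinary tea constituent, while the spiked tea shows that the pesticide retains its position and spectrum in the matrix. A compound peculiar to this sample would have to share both the migration distance and four characteristic bands, which is unlikely except for a very close structural relative. Agreement within 3 cm⁻¹ is reasonable at 5 cm⁻¹ resolution, since peak centres can be located more precisely than neighbouring peaks can be separated.

The sample can therefore be reported as containing the pesticide represented by that standard, identified by matching TLC migration and Raman spectrum with appropriate matrix controls. This is a qualitative identification. It does not establish the concentration, whether a legal limit is exceeded, or the absence of the other six pesticides below their detection limits.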